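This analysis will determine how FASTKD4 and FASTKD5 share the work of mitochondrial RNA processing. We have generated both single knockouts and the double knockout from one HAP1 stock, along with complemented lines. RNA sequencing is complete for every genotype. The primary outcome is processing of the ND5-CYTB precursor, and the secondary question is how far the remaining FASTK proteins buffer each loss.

Genotype comparisons will wait until we establish which family members each line contains. Parental HAP1 sometimes lacks FASTKD2, leaving nothing of it to knock out. Our singles would then lack two members and our double three, and complementation would not reveal it. This absence is not seen in every laboratory, so it must be checked locally.

We will assay the six members in the parent by RT-PCR and by immunoblotting of lysates and mitochondrial fractions, with a mitochondrial loading marker. Expressing lines, including 143B for FASTKD2, will validate the assays. An absent target will require a different line. An absent paralog will be reported and restored in the parent and knockouts, with smaller knockout effects taken as support for compensation.

Every edited and complemented line will then be blotted for the family, MRPP1 and ELAC2. We will record increases and decreases, since FASTKD5 loss can lower FASTKD3 and both processing factors.

Finally, we will compare precursor and mature RNA for each transcript, and claim functional loss only where translation also falls.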